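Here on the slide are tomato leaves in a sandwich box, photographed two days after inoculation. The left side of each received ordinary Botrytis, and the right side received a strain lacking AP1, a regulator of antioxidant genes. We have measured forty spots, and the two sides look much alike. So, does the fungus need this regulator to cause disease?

You can't tell yet. Detached tomato can hide antioxidant defects that attached leaves of other plants reveal. Inoculate attached bean, Nicotiana benthamiana and Arabidopsis alongside it, scale lesions to the parent on each host, and test the strain × host interaction. Then take any mutant that falters on Arabidopsis to a line with an impaired oxidative burst. If its mutant/parent ratio rises convincingly, you have implicated host oxidants. The evidence on which hosts work best is thin, so try yours, and call a gene dispensable only where you tested it.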